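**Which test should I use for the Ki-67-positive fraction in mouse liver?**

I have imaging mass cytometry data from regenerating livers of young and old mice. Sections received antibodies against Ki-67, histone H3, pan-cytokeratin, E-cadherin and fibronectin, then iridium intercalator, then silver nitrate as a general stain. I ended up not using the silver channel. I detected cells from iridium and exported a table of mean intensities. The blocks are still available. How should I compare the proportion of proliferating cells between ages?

Check your denominator before choosing a test. Silver nitrate put on after an iridium intercalator can create flakes holding both metals, at concentrations as low as 10 µM. Your software may have called some of them nuclei. These objects would probably score as Ki-67 negative and lower the fraction, perhaps unevenly between slides. Leaving silver out of the analysis did not take the deposited iridium out of your images.

1. Reopen the raw files and superimpose silver, iridium and histone H3. Look for fragments bright in both metals that lack a matching H3 nucleus, and see whether they received cell masks.
2. Compute Pearson correlations on per-cell means. Iridium ought to follow H3. A positive silver-iridium correlation is a reason to inspect those cells, though it is not proof alone. There is no established size for this artifact, so you must judge it from your own images.
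3. If you find flakes, cut new sections and stain them without silver. This is the step that matters most. After antibodies, use two Tris-buffered saline washes, a ten-minute intercalator incubation and a single five-minute buffer wash. Finish with a brief dip in doubly distilled water and dry at room temperature until the next day.
4. Let pan-cytokeratin, E-cadherin and fibronectin provide the outline, provided they stain well and jointly cover the liver. Convert each with (value − p)/(q − p), where p and q are its 0.5th and 99.5th percentiles. Clip to the range zero to one and average.
5. Segment again from that composite and the nuclear channel, then apply a consistent Ki-67 threshold.
6. Divide positive cells by total cells for each mouse. Compare the ages with mice as the replicates, for example by Welch's t-test.

While you wait, segmenting the old images from H3 can give a provisional answer. Exclude flake-covered areas, and do not treat their iridium intensities as DNA content.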